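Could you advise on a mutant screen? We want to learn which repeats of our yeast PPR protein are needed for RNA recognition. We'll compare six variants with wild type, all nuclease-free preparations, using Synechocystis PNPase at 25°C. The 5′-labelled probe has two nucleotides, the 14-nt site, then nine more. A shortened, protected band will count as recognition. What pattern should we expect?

The usual fear would be stray RNase differing between preparations, but yours are nuclease-free. I'm more concerned that you are scoring one ability through a harder one. When a signal takes something beyond the activity being studied, candidates that lack only that extra get called inactive. Immunologists meet this when they screen T cells by multiplication against a tumour: some good killers barely divide, possibly because division needs additional stimulation.

Here, recognition corresponds to killing, and halting PNPase to division. Your nine trailing nucleotides let the enzyme get under way, after which it may dislodge a bound protein. Eight can apparently suffice with one yeast PPR protein. You could therefore see empty lanes throughout, wild type included, or label a repeat indispensable when its mutant still binds. Other labs' findings are mixed, so check with wild type before screening.

Run your probe beside one ending 0–1 nt after the site, with a 3′ hydroxyl. Preincubate trace RNA with about 1 µg protein in 15 µL for 20 minutes on ice. Digest with 0.2 µg PNPase for 30 minutes at 25°C, with 2 mM each of magnesium and phosphate. With the new probe, expect no shorter band. Measure full-length survival, which may be partial, against a lane with protein but no PNPase. If wild type protects it and BSA doesn't, screen on that probe, and gel-shift any variant that fails.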